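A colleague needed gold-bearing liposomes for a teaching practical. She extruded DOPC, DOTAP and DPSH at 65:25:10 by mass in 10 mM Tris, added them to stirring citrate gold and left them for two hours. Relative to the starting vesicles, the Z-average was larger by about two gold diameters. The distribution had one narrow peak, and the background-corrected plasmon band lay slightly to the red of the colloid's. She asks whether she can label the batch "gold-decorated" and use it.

Rejecting this batch because it was simply mixed would waste good material. Direct mixing fails when DPSH's phosphate leaves a membrane negative, so that citrate gold is repelled before reaching the thiols. A quarter of her lipid is cationic DOTAP, which makes these vesicles positive and draws the particles in. Her procedure was appropriate, and the size increase, single population and spectral shift together support attachment. She can use the batch with that label. A thiol-free control would be needed only if she wanted to claim that the attachment is covalent.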